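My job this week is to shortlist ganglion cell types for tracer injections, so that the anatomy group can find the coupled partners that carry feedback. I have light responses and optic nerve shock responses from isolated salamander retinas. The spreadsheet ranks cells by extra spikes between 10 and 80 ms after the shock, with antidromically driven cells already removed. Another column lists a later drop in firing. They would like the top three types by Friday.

This ranking could send them after cells that merely become excitable when the nerve is stimulated. Removing antidromic units does not eliminate that possibility. I need recordings of individual cells before and during gap-junction blockade with 100 µM meclofenamic acid, with both columns scored independently. Where the drop disappears but the extra spikes stay, the drug has acted, and I cannot count those spikes as coupling, although their cause remains uncertain. I will prioritize drug-sensitive suppression as evidence of feedback, noting that the junctions may lie upstream. Without those recordings, Friday's shortlist is provisional.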